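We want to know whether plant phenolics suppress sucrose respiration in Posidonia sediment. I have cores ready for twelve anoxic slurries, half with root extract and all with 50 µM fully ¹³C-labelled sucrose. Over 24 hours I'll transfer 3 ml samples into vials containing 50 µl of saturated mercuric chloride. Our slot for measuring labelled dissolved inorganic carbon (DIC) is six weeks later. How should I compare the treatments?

Make one change before starting: take 5 ml each time, from zero onwards, and freeze the extra 2 ml at once, without poison, at −20 °C or below.

Your mercury dose, roughly 4 mM, does not guarantee that metabolism stops. If phenolics work, late samples from those bottles will still be rich in sucrose. Survivors could respire it over six weeks and erase the difference you are looking for.

Run the frozen portions on GC-MS with salinity-matched standards, measuring both labelled and native sucrose. For each matching vial, work out E = [DIC] × (¹³C atom fraction − natural fraction). Its upper limit is twelve times the labelled sucrose consumed, so a 5 µM drop permits at most 60 µM. Discard readings that exceed their limit beyond the combined analytical error, and say which they were.

Then fit each bottle's slope, correct for sampling, headspace and dilution, divide by the labelled sucrose fraction, and compare treatments.

This screen can miss modest inflation, and how often fixation fails is unknown. Beforehand, add label to fixed water from a live slurry and measure it fresh and after six weeks. If E climbs, improve fixation or book an earlier slot.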